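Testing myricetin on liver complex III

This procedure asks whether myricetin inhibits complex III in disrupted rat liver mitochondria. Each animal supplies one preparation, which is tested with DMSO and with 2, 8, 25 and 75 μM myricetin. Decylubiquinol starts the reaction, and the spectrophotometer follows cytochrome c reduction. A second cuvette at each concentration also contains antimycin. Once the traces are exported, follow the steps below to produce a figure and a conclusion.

1. Record three values per animal and concentration: the initial total rate (T), the initial rate with antimycin (B), and the sensitive rate (S = T − B). S represents the enzyme only if background chemistry runs equally fast in both cuvettes. A polyphenol that exchanges electrons with the substrates can violate this condition even when both cuvettes receive the same dose.

2. Express each value as a change from that animal's DMSO control, with confidence intervals across animals. Since ΔS = ΔT − ΔB, any gain in background is booked as lost activity unless the total gains too.

3. Put T, B and S together in the main figure, against concentration and on one absolute scale. A reader given S alone cannot tell why it dropped.

4. Decide which component moved, because this determines what you may claim. Lower T with unchanged B favors inhibition. Higher B with unchanged T favors interference. Lower T with higher B allows both. An imprecise ΔT leaves the matter open.

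5. Whenever B increases, run myricetin in mitochondria-free buffer with each substrate separately and then with the pair. These mixtures reveal direct cytochrome c reduction, quinol oxidation and electron shuttling. They cannot detect a route that requires mitochondrial material.

6. Confirm any statement about catalysis by an independent method such as respirometry. Extra electron transfer can prop up T while the enzyme really is slowing.

7. Match the wording to the pattern. Where B explains the decline, state that a rise in the insensitive rate lowered the sensitive rate, which suggests nonspecific electron transfer without demonstrating inhibition. Where B is constant and enzyme-free controls are unaffected, report S in the usual way.

Do not borrow a safe concentration from another polyphenol. The evidence for this effect is sparse and its mechanism unsettled, so establish its size and onset under our conditions.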